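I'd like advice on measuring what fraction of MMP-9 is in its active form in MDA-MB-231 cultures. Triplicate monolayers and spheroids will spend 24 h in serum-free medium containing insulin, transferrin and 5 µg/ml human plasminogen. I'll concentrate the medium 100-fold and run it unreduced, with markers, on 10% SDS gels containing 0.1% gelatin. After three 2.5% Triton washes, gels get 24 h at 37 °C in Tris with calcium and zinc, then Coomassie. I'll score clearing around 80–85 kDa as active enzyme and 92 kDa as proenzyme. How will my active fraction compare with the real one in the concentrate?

A gelatin zymogram reveals any protease that refolds and digests gelatin, and calcium and zinc do not make it selective. Another enzyme would matter only if it were plentiful and ran near your bands, but your medium supplies exactly that. Concentration takes plasminogen to as much as 500 µg/ml, or roughly 5 µg in a 10 µl load, against probably nanograms of MMP-9. MDA-MB-231 cells make abundant urokinase, which converts it to plasmin, and there are no serum inhibitors present. Unreduced plasmin runs at roughly 80–85 kDa and digests gelatin, so even modest conversion could dominate your active band. Monolayers and spheroids may generate different amounts, so the error need not cancel.

Develop parallel gels with a serine protease inhibitor such as aprotinin, and with EDTA in place of the metals. MMP-9 clearing should survive the first and vanish in the second. Keep plasminogen in the cultures, since plasmin can promote real MMP-9 activation.

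As planned, your active fraction will probably be too high, possibly by a lot, so quantify it from the aprotinin gel.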